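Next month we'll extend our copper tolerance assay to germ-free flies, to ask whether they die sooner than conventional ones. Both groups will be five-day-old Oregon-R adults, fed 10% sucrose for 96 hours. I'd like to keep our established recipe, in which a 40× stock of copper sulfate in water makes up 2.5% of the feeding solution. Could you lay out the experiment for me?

Keep your recipe. The time to rethink a vehicle for this comparison is when it contains DMSO. At 2.5%, that solvent causes significant mortality in young germ-free Oregon-R adults on sucrose, although conventional flies tolerate it, so those assays are best designed around 0.25% and checked beforehand. Your 2.5% is water, which the flies are already drinking. You have no need for stronger stocks or a solvent pilot.

Begin by rearing both groups on the same food recipe, at similar densities and the same temperature. Confirm germ-free status by plating fly homogenates and by your usual PCR check, then collect adults matched for age and sex.

Make a 40× copper sulfate stock for each dose and filter-sterilize it. Bring 250 µL to 10 mL with sterile sucrose solution. For the zero-dose control, use 250 µL of sterile water, so that the sugar is diluted equally everywhere. Feed both groups from the same preparations.

Set up at least three vials per dose for each group, including the zero dose, with the same number of flies in each. Use sterile vials and feeders throughout, and mix their positions in the incubator. Renew the solution on a fixed schedule so that drying does not add deaths.

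Count dead flies at the same times daily through 96 hours. At the end, check survivors from the germ-free vials for contamination. Repeat the assay with independently reared batches.

For the analysis, first confirm that both groups survive well without copper. Measure copper's effect against each group's own zero-dose control, allowing for vial and batch, and then compare those effects. That will tell you whether your germ-free flies are more sensitive to copper. Go ahead with the aqueous stock at your established dilution.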